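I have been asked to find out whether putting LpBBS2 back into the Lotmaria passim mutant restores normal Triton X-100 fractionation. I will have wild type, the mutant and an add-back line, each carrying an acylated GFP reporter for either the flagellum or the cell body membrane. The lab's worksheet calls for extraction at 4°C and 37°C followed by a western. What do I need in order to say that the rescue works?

I must add a 20°C extraction for all three lines. That is where both reporters stay mostly in the wild-type pellet but dissolve in the mutant. At the worksheet's temperatures even the uncorrected mutant looks normal, pelleting cold and dissolving warm, so a failed rescue would pass.

I will run the three temperatures side by side, giving equal numbers of washed cells 10 minutes in 1% Triton X-100 that is already at temperature. Pellets go back into the extraction volume, supernatants get cleared at the extraction temperature, and equal volumes go on the gel. I also need cytosolic GFP in each background to check lysis.

My hunch is that the mutant's reporters sit more loosely in rafts, though its smaller cells might just offer the detergent less membrane. I will word the result in terms of detergent resistance.

I will call it a rescue if, across biological replicates, the add-back's pellet-to-soluble ratio at 20°C returns to the wild-type level while the mutant's stays low.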